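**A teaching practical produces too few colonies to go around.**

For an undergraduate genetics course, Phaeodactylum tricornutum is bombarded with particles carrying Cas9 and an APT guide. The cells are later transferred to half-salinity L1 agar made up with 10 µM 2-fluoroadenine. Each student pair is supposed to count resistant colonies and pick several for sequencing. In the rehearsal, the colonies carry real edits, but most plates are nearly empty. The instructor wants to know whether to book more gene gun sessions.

Pour the selection agar again with 5 mg/L adenine free base, keeping the 2-fluoroadenine at 10 µM. This substantially increases the number of new knockouts that form colonies, and unedited cells are still suppressed. Extra bombardments alone would send more mutants onto a medium that recovers them poorly.

Do not reject the supplement because the parent strain grows badly on it, or because the mutants have no APT to use it. Both observations are correct, but neither tells you how newly edited cells will fare.

Give the bombarded cells two days without the drug, spread all of them over a range of densities, and schedule picking at least two weeks later. Have students restreak their colonies and examine both alleles.

There is little direct evidence on how large the improvement will be, so rehearse once with equal portions on the old and new agar. Compare colony count multiplied by the confirmed edited fraction, per cell plated. No-guide controls should leave both media empty. Keep adenine out of the class's wild-type stocks.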